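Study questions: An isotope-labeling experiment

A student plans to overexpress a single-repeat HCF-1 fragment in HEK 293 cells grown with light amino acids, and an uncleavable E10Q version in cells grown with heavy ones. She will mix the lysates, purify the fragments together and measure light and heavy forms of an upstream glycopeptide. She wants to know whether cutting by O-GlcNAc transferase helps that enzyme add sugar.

In this fragment, replacing the cleavage-site glutamate lowers upstream glycosylation, whereas the absence of cleavage alone hardly changes it.

Question 1. Will mixing the labeled samples make her comparison valid?

Answer. No. Mixing controls for later handling, but the substitution acts inside the cells before harvest. She would measure a real decrease and wrongly credit it to lost cleavage.

Question 2. What should the heavy cells express?

Answer. They should express a docking mutant that retains glutamate 10 and has alanines in place of repeat threonines 17, 19, 21 and 22. A second mixture should use a deletion of the whole recognition sequence for confirmation. She must match expression to wild type and show that both stay uncut.

Question 3. How should she reach her conclusion?

Answer. She should analyze the intact and cleaved bands separately. Within each isotope channel, she divides each glycoform's signal by the peptide's total, including its unmodified form. Similar distributions for precursor, product and both new controls mean that she should report little effect of cleavage.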